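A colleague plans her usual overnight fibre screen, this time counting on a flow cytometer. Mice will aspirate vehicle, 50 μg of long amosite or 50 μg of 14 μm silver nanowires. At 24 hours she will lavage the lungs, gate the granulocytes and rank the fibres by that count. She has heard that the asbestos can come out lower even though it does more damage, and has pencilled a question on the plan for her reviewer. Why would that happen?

Amosite does cause worse lesions at this dose and can still yield fewer granulocytes, but the reason remains an open question. Perhaps congested regions release few cells, or the count is right and the lesions consist mainly of other cells. Variation among mice or doses may contribute. What is certain is that your cytometer receives only free airspace cells and cannot register thickened tissue. Amend the plan to lavage one lung and score the unwashed one blind, in well-replicated groups. If the orders clash, try reporting both separately, with this pair left unresolved.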